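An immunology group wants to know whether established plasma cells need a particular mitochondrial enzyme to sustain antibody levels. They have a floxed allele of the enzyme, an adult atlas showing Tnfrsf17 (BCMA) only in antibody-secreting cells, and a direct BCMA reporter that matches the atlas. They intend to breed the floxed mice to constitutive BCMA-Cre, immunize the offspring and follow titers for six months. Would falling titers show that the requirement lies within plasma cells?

The telling detail is that the Cre is constitutive, so it can act whenever the locus is transcribed, at any age. An excised allele stays excised through every division. The mutant population therefore consists of all cells that ever recombined, plus their descendants. An adult reporter reveals only the most recent part of that history.

Tnfrsf17 is transcribed in 4-cell and early 8-cell embryos and is silent again in blastocysts. Since those cells found every tissue, constitutive BCMA-Cre can be expected to label the whole mouse, a hundredfold or more beyond the adult prediction. Treat the enzyme as potentially missing everywhere. Falling titers could then reflect defective B cells, helper T cells, stroma or general health.

The procedure follows from this reasoning.

1. For any candidate driver, inspect oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae, blastocysts, and implantation and early post-implantation stages. Read each separately, since a pulse can precede or follow a negative blastocyst.
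2. Where early transcripts appear, plan for widespread or mosaic deletion.
3. Before expanding the colony, cross to a lox-STOP-lox reporter and compare blood and non-lymphoid tissue with those of Cre-negative reporter littermates. Broad labeling confined to carriers points to embryonic activity. Labeling without inherited Cre points to parental germline recombination or maternal carryover.
4. Assay excision of the enzyme allele itself in sorted plasma cells, T cells and liver. Ubiquitous labeling is known from just one BCMA-Cre line with a sensitive reporter, and other alleles may recombine less easily. The timing is also inferred from separate embryo data.
5. For this question, consider CreERT2, induced in adults after plasma cells have formed. Validate that line too, and include uninduced and tamoxifen-treated Cre-negative controls.

Only once deletion is shown to be restricted can a decline in titers be assigned to the plasma cells themselves.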